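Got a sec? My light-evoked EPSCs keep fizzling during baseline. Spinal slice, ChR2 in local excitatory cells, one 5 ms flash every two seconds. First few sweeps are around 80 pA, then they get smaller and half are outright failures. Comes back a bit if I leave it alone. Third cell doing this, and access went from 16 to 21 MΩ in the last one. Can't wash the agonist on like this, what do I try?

You're probably flashing too often. At one flash every two seconds, ChR2 doesn't fully recover and the synapses can depress, which fits the partial recovery with rest. Give the slice three to five minutes in the dark, then try one flash every 20 to 30 seconds.

Shorten the pulse to 1 or 2 ms if it still works, and set the intensity comfortably above where failures stop. Outright failures suggest the presynaptic cells are hovering around spike threshold. If those persist, record cell-attached from a ChR2 cell at your flash rate and intensity, since spike reliability has to be measured for each population and setup. Missing spikes call for more light or a longer interval, while reliable spikes point to the synapse. Keep fluorescence searching brief too, since that stimulates the whole field.

The access change is about 30%, enough to shrink the EPSC and exclude that cell, but it wouldn't explain failures that recover with rest. Monitor it every sweep and use a 20% cutoff.

Before adding agonist, get five to ten minutes of flat baseline, with failures included in the average. If it still drifts, try one flash a minute in a fresh slice, and run a few vehicle washes with the same timing so rundown can't pass for a drug effect.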